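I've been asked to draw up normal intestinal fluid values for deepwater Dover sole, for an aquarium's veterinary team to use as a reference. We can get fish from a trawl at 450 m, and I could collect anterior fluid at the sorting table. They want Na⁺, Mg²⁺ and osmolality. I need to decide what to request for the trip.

I'll need live tanks, since the freshest sample needn't be a resting one. In blackbelly rosefish, fluid taken just after reeling has over three times the sodium found after recovery, around half again the osmolality, and less magnesium. I can't assume that carries over to trawled sole, so I'll compare deck and recovered fish myself.

That means holding sole at their habitat temperature, sampling periodically until the numbers flatten, and seeing whether imitating the haul disturbs them again. I'll request a chiller and build the reference ranges from recovered fish.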